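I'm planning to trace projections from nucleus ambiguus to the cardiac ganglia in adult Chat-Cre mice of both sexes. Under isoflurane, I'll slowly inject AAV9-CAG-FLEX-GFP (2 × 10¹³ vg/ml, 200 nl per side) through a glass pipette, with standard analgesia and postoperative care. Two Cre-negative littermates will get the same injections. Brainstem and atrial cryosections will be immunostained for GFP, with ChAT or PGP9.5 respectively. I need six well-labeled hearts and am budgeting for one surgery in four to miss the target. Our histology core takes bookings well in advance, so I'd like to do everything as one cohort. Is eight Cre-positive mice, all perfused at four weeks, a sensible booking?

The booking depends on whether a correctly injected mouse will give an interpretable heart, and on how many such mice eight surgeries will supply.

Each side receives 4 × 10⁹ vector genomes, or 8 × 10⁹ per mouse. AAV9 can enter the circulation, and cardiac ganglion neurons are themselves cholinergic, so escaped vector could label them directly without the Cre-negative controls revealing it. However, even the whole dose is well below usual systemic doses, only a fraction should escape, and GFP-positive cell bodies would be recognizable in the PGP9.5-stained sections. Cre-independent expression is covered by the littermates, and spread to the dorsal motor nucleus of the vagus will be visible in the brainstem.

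On paper the dose and duration look like ordinary tracing practice, and the stated facts would not single them out. The difficulty is the site, since nucleus ambiguus lies in the ventrolateral medulla. Undiluted AAV there can produce sudden toxicity at two to three weeks, and a tenfold dilution given in small volumes can avoid this without losing cardiac labeling, both points being experimental findings that cannot be reasoned out. The observations are limited and the mechanism is unexplained, which makes the lower dose a starting point only. Still, a single cohort given 2 × 10¹³ vg/ml could recover well from surgery and then fail to reach its four-week perfusion.

The booking should wait for a revised dose of about 2 × 10¹² vg/ml, delivered as three 50 nl injections along the nucleus. A small Cre-positive pilot, monitored daily through day 28, will show whether this preparation is tolerated and gives visible atrial fibers. If it does, book eleven Cre-positive mice and the two controls, as eight at a 75% hit rate supply six hearts only about two times in three.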